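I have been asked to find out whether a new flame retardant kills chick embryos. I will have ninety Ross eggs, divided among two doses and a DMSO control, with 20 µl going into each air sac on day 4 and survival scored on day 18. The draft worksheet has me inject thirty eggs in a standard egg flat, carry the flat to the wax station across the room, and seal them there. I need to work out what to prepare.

The wax is across the room, and that detail matters. An egg flat holds eggs upright, so the first one would stand through twenty-nine more injections, the walk and the sealing. Early embryos given DMSO by this route die more often after even a few minutes in that position. I could lose controls, or blame the flame retardant for whichever flat I handled most slowly.

So I will move the melted paraffin to my bench and put a horizontal rack beside it. I will pick up one egg, deliver the dose onto the inner shell membrane, seal it and lay it down before reaching for another. The eggs will incubate on their sides, with turning, both before and after dosing.

Could I just dilute the DMSO instead? Concentrated solvent reaching the embryo is only a guess at the cause, and physical strain is another, so I cannot depend on that. The one-egg routine has worked in practice, with around nine in ten healthy embryos reaching day 18. I will rewrite the worksheet today.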